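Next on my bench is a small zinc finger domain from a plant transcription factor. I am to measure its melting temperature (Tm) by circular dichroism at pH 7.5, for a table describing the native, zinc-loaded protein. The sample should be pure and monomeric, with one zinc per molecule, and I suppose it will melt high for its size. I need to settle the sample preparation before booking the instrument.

A result obtained by reflexively cleaning this sample with Chelex could describe the wrong state of the protein. Pulling out the zinc could leave a partly emptied or unfolded finger, and I would be entering its behavior in a table about the native one.

The case for comparing treated and untreated samples arises when a small domain has no known need for metal. There, a high Tm can fall after chelation, probably because metal picked up along the way was propping it up. My domain is a zinc finger, and the request is for its loaded form. Its zinc is part of the structure I am measuring, so the stability it provides belongs in the answer.

That makes the preparation simple. I will keep resin and EDTA away from the protein, confirm the pH and concentration, and take a starting spectrum to see that it is folded. Then I will melt three fresh aliquots at the same heating rate and report the midpoint as the zinc-loaded Tm, with the buffer and zinc content stated.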